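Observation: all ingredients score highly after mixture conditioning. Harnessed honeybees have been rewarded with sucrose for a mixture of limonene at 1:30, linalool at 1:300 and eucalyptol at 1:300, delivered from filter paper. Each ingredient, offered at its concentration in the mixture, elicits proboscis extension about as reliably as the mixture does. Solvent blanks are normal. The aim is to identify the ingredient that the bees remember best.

Likely cause: The response may have reached its ceiling. At these strengths, a little learning can be enough for extension, and better learning cannot raise a score beyond yes.

Remedy: Train a fresh batch of at least 30 bees and offer all three ingredients at 1:3000, one tenfold step beyond the most dilute training level. Follow with 1:300 and 1:30, varying the order randomly within each level. Leave these tests unrewarded, but separate them with mixture trials carrying 0.5–1 second of feeding. Look for an ingredient that keeps pace with the mixture while the others fall away. Merely lowering limonene to 1:300 may reveal nothing.

If scores stay high: Dilute further. The suggested step has been checked on very few odorants, so pilot it with your cartridges.

If all scores collapse: Try an intermediate level, such as 1:1000.

If only some fall: Confirm that other bees can learn and discriminate those ingredients at that dilution before concluding that they were poorly learnt.

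If all decline together: Learning may be similar, but report the proportions without claiming equality.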